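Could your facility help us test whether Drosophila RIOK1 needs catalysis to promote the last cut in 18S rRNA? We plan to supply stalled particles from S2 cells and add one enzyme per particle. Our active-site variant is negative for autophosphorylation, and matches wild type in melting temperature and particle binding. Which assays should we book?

Misfolding is the usual concern, but normal melting and binding argue against it. We'd look harder at using a lightly altered protein as the no-activity condition. Blocking one route through a reaction may leave part of it available. In nanopore sequencing, for example, cDNA ends treated to refuse adapters probably still accept them on one strand.

Your variant need only act once per particle, so a similar remnant could produce full cleavage and make catalysis look irrelevant.

Human kinase-dead RIOK1 seems to split ATP and remain loaded with ADP and a phospho-aspartate. Yours may too, in which case rescue and our standard free-phosphate assay could both mislead you. Book a single-turnover assay with alpha-labelled ATP and a denaturing quench, including particles alone as background. Also compare RNA cleavage with both proteins after an hour in buffer, 1 mM ATP or 1 mM non-hydrolysable AMP-PNP, where stimulation by the analogue would favour binding as sufficient.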